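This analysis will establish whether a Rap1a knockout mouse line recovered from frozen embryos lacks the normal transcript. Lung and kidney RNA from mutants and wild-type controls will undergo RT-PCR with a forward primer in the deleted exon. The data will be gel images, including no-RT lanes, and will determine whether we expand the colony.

We expect bands even from true knockouts with blank no-RT lanes, because two transcribed Rap1a retrocopies retain both primer sites. We will therefore score products by sequence. Before ordering primers, we will search mouse assemblies with the spliced mRNA for intronless matches and choose an amplicon containing distinguishing positions. Mutant and wild-type products will be sequenced together, with cloning for mixed traces. Parental sequence in mutants will trigger checks for contamination, misgenotyping and incomplete deletion. If mutants yield only copy variants while controls contain parental sequence, we will expand the colony.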